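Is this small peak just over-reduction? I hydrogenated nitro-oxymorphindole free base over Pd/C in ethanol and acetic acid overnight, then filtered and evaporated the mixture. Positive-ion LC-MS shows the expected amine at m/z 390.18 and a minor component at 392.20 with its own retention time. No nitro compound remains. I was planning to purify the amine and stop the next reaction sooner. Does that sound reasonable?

Yes, it does. Your minor component is 2.02 Da heavier than the amine, which fits the addition of two hydrogens. Its separate retention time shows that it is not simply an isotope peak of the product. Opening of the ether bridge is one candidate, although you would need NMR to locate the change.

There is another byproduct to consider when a phenolic morphinan is hydrogenated in HCl buffer. Limited evidence indicates that the acid can supply chlorine, probably to the phenol ring, giving an amine 34 Da heavier with a roughly 3:1 isotope pair. A hydrochloride starting material would also introduce chloride. You used the free base in ethanol and acetic acid, so your reaction had no chlorine source and that concern does not apply.

Go ahead and purify the amine, and keep your solvent system. Next time, sample the reaction at intervals and stop once the nitro compound at 420.16 and any hydroxylamine at 406.18 have gone. Keep the catalyst wet when you filter, since it can ignite.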